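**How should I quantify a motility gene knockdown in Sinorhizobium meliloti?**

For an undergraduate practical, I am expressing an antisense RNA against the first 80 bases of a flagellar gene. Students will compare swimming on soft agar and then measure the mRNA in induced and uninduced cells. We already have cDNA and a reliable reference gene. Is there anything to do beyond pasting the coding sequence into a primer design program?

**Best answer:** Force the amplicon to cross position +80, with the forward primer around +15 and the reverse around +160. That measures message still continuous through the binding site.

Left alone, the program may put both primers downstream, where RNA can remain abundant despite silencing, and your students would see a false negative. Two primers within the first 80 bases would instead pick up the antisense and its plasmid.

Experience differs between labs, and your organism might degrade the whole transcript. Check before class by comparing the boundary pair with one near +300.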